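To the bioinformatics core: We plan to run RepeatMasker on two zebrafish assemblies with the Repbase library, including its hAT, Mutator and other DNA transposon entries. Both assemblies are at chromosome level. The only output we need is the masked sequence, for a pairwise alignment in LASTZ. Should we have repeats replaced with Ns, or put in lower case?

Reply: Either way you will be relying on a reference that someone else classified. When results are totalled by category, one wrongly named entry carries all its matches into the wrong total. Zebrafish can acquire thousands of supposed Mutator copies like this, from entries with no recognisable Mutator transposase, so a superfamily count would require checking each family's catalytic domain first.

For that error to reach you, however, something downstream has to read the names. Your aligner receives only sequence, and a repeat is masked whichever DNA transposon superfamily it is filed under.

We will therefore use the library as supplied. Choose lower case, with the -xsmall option, so that LASTZ avoids starting alignments in repeats but can extend through them.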